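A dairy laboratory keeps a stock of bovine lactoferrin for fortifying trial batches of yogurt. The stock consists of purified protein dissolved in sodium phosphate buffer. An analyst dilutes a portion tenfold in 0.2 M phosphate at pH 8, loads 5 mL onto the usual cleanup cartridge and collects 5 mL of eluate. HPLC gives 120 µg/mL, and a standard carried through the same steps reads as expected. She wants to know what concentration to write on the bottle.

Heparin-affinity assays can read low when food components hold lactoferrin back or calcium hinders its capture. External standards cannot correct for either loss. Foods therefore need their own spike checks, especially as laboratories report mixed recoveries and no buffer can be assumed to suit every product. A poor result would justify trying pH 6.0 phosphate with urea, salt, EDTA and Tween 20, then checking recovery again.

This bottle, however, holds only purified protein and sodium phosphate. There is no food from which to release the protein and no dairy calcium to interfere. The sample is essentially the same as the standard that has already passed through the cartridge successfully, so the ordinary calculation applies.

Confirm that the calibration covers 10–250 µg/mL with r² of at least 0.995. Then multiply the eluate concentration by the ratio of eluate volume to loaded volume, and by the dilution factor:

120 × (5/5) × 10 = 1,200 µg/mL.

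The analyst should label the bottle 1.2 mg/mL and keep her present buffer.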